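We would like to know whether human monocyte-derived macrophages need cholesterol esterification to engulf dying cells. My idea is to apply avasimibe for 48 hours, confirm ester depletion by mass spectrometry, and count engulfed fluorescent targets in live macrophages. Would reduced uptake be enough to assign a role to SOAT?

A quick conclusion could credit SOAT with a sphingolipid effect, since avasimibe also suppresses glucosylceramide synthase in activated primary human CD4+ T cells. In your macrophages, first measure plasma membrane hexosylceramide, ceramide and synthase activity. If hexosylceramide or activity falls, compare uptake under vehicle, avasimibe, the selective synthase inhibitor eliglustat (PDMP is insufficient) and the SOAT inhibitor pactimibe, dosed non-toxically for equal ester loss. An eliglustat-only match favours the synthase, while a pactimibe-only match with steady sphingolipids favours SOAT. If only ceramide rises, test SOAT genetically. If all three are unchanged, proceed as planned.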